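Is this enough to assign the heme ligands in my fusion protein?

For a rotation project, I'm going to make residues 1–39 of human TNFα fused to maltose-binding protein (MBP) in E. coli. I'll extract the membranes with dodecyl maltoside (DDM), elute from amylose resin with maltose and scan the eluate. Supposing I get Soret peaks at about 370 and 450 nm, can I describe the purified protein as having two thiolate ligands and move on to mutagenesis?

Your construct, MBP fused to TNFα residues 1–39, is one that keeps its split Soret band in both DDM and Triton X-100. So yes, DDM alone will do, and the peaks you describe are the signature of two cysteine thiolates.

The identity of the fragment matters because some are less forgiving. With the corresponding fusion of transferrin receptor residues 1–100, a Triton recipe gives the two peaks, while a DDM recipe at twice the percentage gives mainly one near 385 nm. Someone using only DDM could overlook that site, which is why an unfamiliar membrane fragment deserves purification both ways from a single batch. For yours, the extra work would return the answer you already had.

Just take the normal care. Use the elution buffer, detergent included, as your blank. Maltose elution is a good choice because it avoids imidazole, which would displace the cysteine ligands. If the two peaks appear, write that the purified fusion has two-thiolate heme ligation, then start your mutagenesis with the same DDM protocol.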